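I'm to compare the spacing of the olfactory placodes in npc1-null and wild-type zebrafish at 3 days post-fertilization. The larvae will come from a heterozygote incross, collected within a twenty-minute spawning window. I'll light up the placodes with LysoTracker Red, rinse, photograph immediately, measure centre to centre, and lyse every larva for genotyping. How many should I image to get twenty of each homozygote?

Age differences could distort head measurements, but the narrow spawning window covers that.

I'll be looking at a freshly loaded label, and groups that differ mainly in retention look alike at that stage. These mutants will be only slightly brighter than their siblings. If I were picking them by eye, I'd need two hours in dye-free water to let the siblings fade.

But genotyping assigns my groups, and the dye only marks positions. Similar brightness can't put a larva in the wrong group, and I want every placode visible anyway.

So ordinary Mendelian arithmetic applies. I'll photograph 120 larvae straight after rinsing, expecting about thirty of each homozygote, which leaves room for chance and failed reactions.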